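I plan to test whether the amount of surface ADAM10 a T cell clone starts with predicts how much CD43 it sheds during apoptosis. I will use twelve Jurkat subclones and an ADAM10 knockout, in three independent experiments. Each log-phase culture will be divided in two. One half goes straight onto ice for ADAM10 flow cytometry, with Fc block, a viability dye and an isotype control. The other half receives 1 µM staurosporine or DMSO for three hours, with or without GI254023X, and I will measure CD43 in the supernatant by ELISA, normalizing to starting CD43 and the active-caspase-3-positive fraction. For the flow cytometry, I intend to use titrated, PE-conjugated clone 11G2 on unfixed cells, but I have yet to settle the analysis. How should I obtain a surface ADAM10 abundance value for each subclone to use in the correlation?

On cold, intact cells, PE signal from 11G2 should track accessible surface ADAM10. Leaky cells would expose the intracellular pool and bind antibody nonspecifically, but the viability dye removes them. Internalization should be slight on ice, and Fc binding is already blocked. Staurosporine and GI254023X cannot disturb the epitope or the surface level, because the stained half never sees either. With the antibody titrated to its plateau, brighter clones should not be flattened by a shortage of reagent.

That leaves autofluorescence and residual sticking. The knockout stained with 11G2 captures both with the actual antibody, whereas the isotype is a different protein with its own stickiness. But the knockout is only one line, and the subclones may differ a little in background. Their isotype tubes will show that, and I expect any differences to be small beside the ADAM10 signal on Jurkat cells.

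Doublets would read as high expressers, so they go out in the ordinary singlet gate. Larger cells may also carry more ADAM10, but that is real protein, and my question concerns the amount a clone starts with. Log-phase harvesting limits growth-related size differences, and normalizing shedding to starting CD43 removes the simplest route by which big cells would score high on both axes. Dividing by forward scatter would only add a poor estimate of surface area. Likewise, antibody binding need not distinguish active from inactive enzyme, but whether abundance predicts activity is exactly what I am testing.

Percent positive would probably sit near the ceiling for all twelve clones and discard the variation I need. The median retains it and resists a few bright events. Background adds to the signal, so subtraction makes more sense than a ratio to a small, noisy control value.

I am confident the standard analysis is right here. I will take the median PE intensity of live singlets on the linear scale and subtract the median of the 11G2-stained knockout from the same run. With all twelve acquired together at fixed settings, I can divide each value by that run's panel mean to remove daily brightness differences, then average the three experiments. That gives one relative abundance per subclone and twelve points for the correlation, with the knockout defining zero and staying out of the fit.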